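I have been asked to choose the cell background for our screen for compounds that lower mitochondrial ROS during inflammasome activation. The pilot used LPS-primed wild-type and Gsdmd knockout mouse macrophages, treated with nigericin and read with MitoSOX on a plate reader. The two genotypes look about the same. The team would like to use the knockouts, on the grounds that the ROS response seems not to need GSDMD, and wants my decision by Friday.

I should repeat the pilot with and without 5 mM glycine, and confirm that glycine equalizes LDH release, before choosing. A well's signal is roughly retained cells times signal per cell. Nigericin ruptures wild-type cells while knockouts persist, so losing half would conceal twofold higher ROS. We could end up screening cells that lack much of the response. Glycine prevents rupture but leaves GSDMD pores working, which is the separation I need.

1. I will plate both genotypes, unstimulated and stimulated, each with and without glycine.
2. Glycine goes in an hour before stimulation and stays through every medium change, including stain, washes and reading buffer.
3. Before staining, I will sample supernatants and calculate percent LDH release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected wild type must fall to about the knockout level. SYTOX cannot show this because it enters through pores.
4. I will load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read at 510/580 nm. Six hours is a general starting endpoint, but nigericin acts quickly, so I will shorten or weaken treatment if LDH stays unequal.
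5. After subtracting blanks, I will divide by the unstimulated signal for the matching genotype and glycine condition, then test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.

Evidence for this approach is limited, so protection needs verifying with our trigger. I also need comparable cell counts, no effect of glycine on baseline fluorescence, images to check for nuclear staining, and a reduced response with 20 µM MitoTEMPO added an hour before stimulation.

If wild type pulls ahead with glycine, I will recommend screening protected wild-type cells. If the signals remain equal with lysis matched, the knockouts become a defensible choice at that endpoint.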